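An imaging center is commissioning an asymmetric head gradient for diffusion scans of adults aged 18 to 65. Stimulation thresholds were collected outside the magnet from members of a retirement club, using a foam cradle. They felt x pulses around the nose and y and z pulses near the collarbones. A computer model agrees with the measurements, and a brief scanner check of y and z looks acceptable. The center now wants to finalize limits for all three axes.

**1. Which limit is least secure, and why?**

The x limit is. The left-right axis stimulates the face, and its threshold increases most with both age and footward displacement. The club members were older than many future participants, and their depth was never imaged. Shoulders prevent overinsertion, so any error probably left heads too far out, adding on the order of 20 mT/m per centimeter. Because y and z react less, they can pass while x is overestimated by more than a 20% margin covers. A model that matches the bench does not settle what happens in the scanner.

**2. What should the center measure?**

It should test x directly in the scanner, in 20–30 people across the intended ages, with young adults well represented. That many are needed because individuals vary more than twofold. Inviting the club back would check the setup while preserving the age bias.

Each person lies in the actual RF coil at the deepest practical insertion, and a localizer gives the glabella's offset from isocenter. At several rise times, the operator increases amplitude until something is felt, narrows down the threshold, and logs the location. The series is repeated 2 and 4 cm footward, since the quoted slope reflects just one coil.

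**3. How do those responses become a limit?**

Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where P is the probability of sensation, τ and G are zero-to-peak rise time and amplitude, and φₖ includes mean-centered age and offset. Include people who reached the hardware ceiling without sensation.

Compute G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for the youngest intended age at full insertion. Half of such people feel G50, so set the limit beneath it. Before merging the old data, match age and position, then divide any remaining gap by the position slope to see whether the implied displacement is plausible.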